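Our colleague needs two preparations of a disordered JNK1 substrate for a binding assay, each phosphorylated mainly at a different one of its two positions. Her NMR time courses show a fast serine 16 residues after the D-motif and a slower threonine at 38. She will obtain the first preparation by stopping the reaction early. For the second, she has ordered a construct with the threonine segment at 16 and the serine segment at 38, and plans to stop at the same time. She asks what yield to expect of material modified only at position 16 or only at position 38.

**Review.** The yields depend on which site leads, and she should not assume that position 16 leads in both constructs. Over about 13 to 43 residues downstream, JNK1 responds mainly to flanks and to its preference for serine over threonine. The fast serine segment will probably stay fast at 38. Her second preparation should therefore be enriched in phosphoserine at 38, and labelling it by proximity would invert the binding interpretation.

She should keep both sites downstream, since upstream sites react poorly, and preferably match their flanks. She should then assign peaks with alanine mutants and fit p(t) = 1 − exp(−kt) for each site in each construct.

If there are no lags and removing either site leaves the other's rate unchanged, the fraction modified only at the fast site is [1 − exp(−k_fast t)] × exp(−k_slow t). It peaks at t = ln(1 + r)/k_fast, where r = k_fast/k_slow. The maximum is about 38% for r = 2 and 72% for r = 10, so purification will be needed.

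Laboratories have had mixed results with these rules, so she should verify the occupied site in each batch.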